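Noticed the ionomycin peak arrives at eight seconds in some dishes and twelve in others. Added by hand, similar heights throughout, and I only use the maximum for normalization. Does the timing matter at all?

No, a four-second spread is normal with hand addition and mixing, and similar peak heights mean your normalization should be fine. Just make sure the analysis catches the peak:

- Take each dish's own maximum over a generous window, such as the 60 seconds after addition, rather than reading a fixed time point.
- Acquire a frame every second or two, and average about three frames around the peak so that one noisy frame doesn't set the value.

Timing would only matter if you wanted to compare ionomycin rise rates, so carry on as you are.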